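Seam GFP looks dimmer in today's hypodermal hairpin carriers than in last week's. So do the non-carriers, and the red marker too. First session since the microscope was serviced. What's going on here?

It's almost certainly the microscope. Your hairpin can't explain dimming in non-carriers and in both colours, so suspect the shared light path.

Most likely a setting changed during the service. Compare exposure, gain, binning, illumination power and display scaling with last week's image metadata. Then look for a neutral density filter left in, a partly closed aperture diaphragm, or a beam splitter sending only some light to the camera. If those are fine, ask the engineer to check the lamp alignment or light guide seating.

For a quick test, image beads or a bright strain you've recorded before at identical settings, and compare raw pixel values.

Today's data are still usable if the signal is well above background. Normalise carriers to same-session non-carriers, and don't pool raw intensities across the service.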